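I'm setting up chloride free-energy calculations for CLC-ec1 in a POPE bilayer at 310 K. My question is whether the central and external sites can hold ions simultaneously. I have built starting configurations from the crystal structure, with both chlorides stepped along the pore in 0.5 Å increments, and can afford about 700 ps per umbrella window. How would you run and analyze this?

Normally one biases just the chlorides and pools the windows, but that can erase the doubly bound minimum. F357 coordinates through its amide, which couples to its outward-pointing side chain, and χ1 flips too rarely for windows this short.

Run your grid twice, holding that χ1 near −160° throughout one set and near −70° throughout the other. Apply WHAM to each alone, and present both as rotamer-specific. Afterward, determine χ1's free-energy profile with occupancy fixed as empty, central-only, external-only and double. The rotamer that stabilizes both chlorides should itself be favored when both are present.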